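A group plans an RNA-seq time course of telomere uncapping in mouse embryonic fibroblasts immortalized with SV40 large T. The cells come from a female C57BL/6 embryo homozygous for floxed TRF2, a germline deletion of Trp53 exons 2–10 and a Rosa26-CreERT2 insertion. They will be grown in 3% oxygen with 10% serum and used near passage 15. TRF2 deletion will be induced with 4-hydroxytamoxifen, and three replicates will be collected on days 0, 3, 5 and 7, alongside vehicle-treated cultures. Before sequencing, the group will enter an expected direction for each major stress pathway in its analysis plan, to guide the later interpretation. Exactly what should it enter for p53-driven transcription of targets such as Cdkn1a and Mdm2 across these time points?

What would I normally expect? Losing TRF2 exposes chromosome ends, activates ATM and stabilizes p53, which induces Cdkn1a and Mdm2. That prediction requires p53 protein, so I need to ask whether these cells can make any.

Can they? The embryo is homozygous for a germline deletion of Trp53 exons 2–10, which removes almost all of the coding sequence, including the DNA-binding domain. The deletion does not depend on Cre, so both treated and vehicle cultures lack p53 from day 0.

Could some activity escape large T? That would be worth considering in cells with an intact gene, where inhibition can be incomplete. Here there is no p53 to escape. Likewise, low oxygen, serum and passage number may change background stress, but none can restore the gene.

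Might the target transcripts move anyway? Yes, because they have other regulators. Cdkn1a responds to TGF-beta, growth factor and other stress signals, and Mdm2 has p53-independent expression. The related factors p63 and p73 might also act on some shared targets. As chromosome fusions and failed mitoses accumulate, such changes could even produce enrichment of a gene set labelled as the p53 pathway, without being p53-driven.

Would a difference from vehicle at least prove a telomere effect? Not by itself, since treated cultures also experience 4-hydroxytamoxifen and active Cre, which can damage DNA. That could affect the attribution of a Cdkn1a rise, but it cannot change the prediction for p53.

What, then, would I enter? I would write: "p53-driven transcription is absent at days 0, 3, 5 and 7 in both arms, with no induction expected after TRF2 deletion, because the cells are Trp53-null. Any change in Cdkn1a, Mdm2 or related targets will be interpreted as p53-independent."

Given the stated genotype, I am essentially certain of that entry, though much less sure that the individual transcripts will stay flat.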